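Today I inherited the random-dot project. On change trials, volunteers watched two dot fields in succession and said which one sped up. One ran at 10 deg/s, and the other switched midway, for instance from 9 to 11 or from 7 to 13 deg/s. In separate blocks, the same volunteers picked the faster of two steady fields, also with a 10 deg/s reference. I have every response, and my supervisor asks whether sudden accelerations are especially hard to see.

These responses come from people free to use any cue that separates the fields. Given 7-to-13 against a steady 10, they can choose the field that finishes faster or starts slower. Either cue is 3 deg/s, although the switch is 6. Scoring 6/7 instead of 3/10 would nearly triple the fraction.

I'll therefore fit each person's accuracy against d = end speed − 10, and their steady blocks against Δ = test speed − 10. Then I'll take both thresholds at 75% correct and plot d/10 beside Δ/10.

What would equal sensitivity predict? With equal, independent Gaussian noise on each speed estimate, d/Δ should be 1 for comparing end speeds and 0.71 for comparing the changes within fields. The full switch would make those observers look 2 and 1.4 times worse, so it belongs in a labelled secondary analysis.

I'll estimate the within-person ratio with a confidence interval. If it lies reliably above 1, that suggests a real cost. A ratio near 1 won't prove that people compared end speeds, and existing evidence about their strategies is modest.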